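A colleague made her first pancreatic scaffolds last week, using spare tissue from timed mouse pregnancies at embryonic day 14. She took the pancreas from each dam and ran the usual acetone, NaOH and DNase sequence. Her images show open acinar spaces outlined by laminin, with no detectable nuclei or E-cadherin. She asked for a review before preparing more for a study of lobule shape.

Her preparation is suitable, and she should repeat it unchanged. Had she used the embryos' glands, she would have needed a brief EDC crosslink before extraction, because immature matrix can fall in on itself without its cells. Her tissue came from the mothers, however, and their matrix is adult regardless of the stage of pregnancy. The open spaces and absent cell markers can be read as ordinary successful decellularization. She can proceed to measuring lobules, keeping processing times consistent and saving a native reference piece with each batch.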